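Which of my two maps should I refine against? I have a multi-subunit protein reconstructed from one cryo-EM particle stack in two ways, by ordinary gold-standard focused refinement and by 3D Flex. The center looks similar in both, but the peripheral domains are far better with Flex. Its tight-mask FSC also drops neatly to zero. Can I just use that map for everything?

Flex half-maps are made from separate particles, but both are reconstructed through the same learned deformations. That link may make their noise agree. If the agreement is mainly outside the protein, your tight-mask FSC won't reveal it.

So take the mask off. Calculate the FSC between the unfiltered halves of each reconstruction and look right out to Nyquist. Does Flex have a high-frequency shelf, hump or upturn that the ordinary refinement lacks?

If so, suspect overfitting, and don't trust anything at or finer than its starting point. Keep Flex just for peripheral domains resolved well short of that point. Low-pass the map to their local resolution or a bit coarser, and fit existing or predicted structures using distance restraints. Don't read side chains from it. Then refine your entire model against the focused map with reference restraints on, and state which map supported which part.

If the curve stays near zero after falling, your improved density justifies using Flex to its local resolution. How often this problem occurs isn't established, so check every reconstruction, including different states from one dataset.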